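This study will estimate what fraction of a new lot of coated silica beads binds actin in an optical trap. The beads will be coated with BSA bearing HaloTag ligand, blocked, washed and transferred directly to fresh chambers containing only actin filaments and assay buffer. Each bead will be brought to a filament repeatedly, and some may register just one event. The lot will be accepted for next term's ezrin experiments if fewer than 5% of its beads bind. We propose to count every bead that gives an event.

Counting every binder can mislead when blocked beads have been incubated with an actin-binding fusion protein and binding is taken as proof of covalent anchoring. Those beads can give one event even without the coupling ligand, which is why they call for a ligand-free preparation exposed to the same protein. Our beads go from the wash into actin and buffer without meeting any fusion protein. None can have adsorbed, and we are making no claim about anchoring. Beads in this state are the right ones for asking whether the blocked surface itself binds filaments, so the ordinary count applies.

1. We will fix the force and duration thresholds for an event beforehand, using baseline noise recorded away from the filament. This keeps the definition independent of the outcome.

2. We will test 100 beads, taken as they are encountered across several chambers. Each will receive the same number of approaches, with the contact time and load planned for the ezrin work, since longer testing gives more chances to stick.

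3. We will score a bead as positive if it gives at least one event. Demanding a second would discard some of the very stickiness we want to measure and make the lot look cleaner than it is.

4. We will divide the number of positive beads by the number tested and calculate a one-sided 95% exact binomial upper limit. If none of N beads binds, that limit is approximately 3/N, or 3% for our sample.

5. We will report the number of events on each positive bead, with their forces and durations, as a description of the surface background. The conclusion will cover the beads as tested, before any fusion protein is added.

If the upper limit is below 5%, with every binder included, we will accept the lot. Otherwise, we will revise the blocking and test a fresh preparation.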